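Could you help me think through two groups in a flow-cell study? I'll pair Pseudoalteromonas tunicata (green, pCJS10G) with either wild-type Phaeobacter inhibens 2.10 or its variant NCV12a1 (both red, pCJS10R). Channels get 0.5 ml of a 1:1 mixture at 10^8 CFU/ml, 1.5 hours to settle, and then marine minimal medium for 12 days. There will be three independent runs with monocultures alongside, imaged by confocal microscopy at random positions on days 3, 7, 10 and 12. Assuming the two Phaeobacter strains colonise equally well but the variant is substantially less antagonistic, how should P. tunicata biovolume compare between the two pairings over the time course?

Let's follow a P. tunicata cell into the channel. We arrive with roughly 25 million of our own kind and as many Phaeobacter, and have 90 minutes to attach. Could we be killed before the biofilm even starts? Any tropodithietic acid (TDA), Phaeobacter's main antibiotic, carried over with the inoculum could reach us now. But the exposure is brief and the suspension fairly dilute, so we probably attach similarly in both pairings.

Then flow starts, and we begin dividing while maintaining a plasmid and making GFP. That might cost us a few percent in growth rate, which can add up over 12 days. However, we pay the same cost in both pairings, and both neighbours carry the same red plasmid. To erase the contrast, the burden would have to differ markedly between the Phaeobacter strains, which their equal colonisation argues against.

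Over the next few days, neighbouring microcolonies thicken. Flow removes antibiotic from the bulk liquid, but we sit micrometres from the producers, where diffusion dominates and local exposure persists. Beside the wild type, we increasingly stall, die or detach. Beside the variant, we still compete for space and nutrients, but more of us keep dividing.

As our own colonies mature, our autolytic protein AlpP can kill interior cells and promote dispersal. That could shrink the late difference, but reversing it would require us to lose more through dispersal than our counterparts lose under sustained attack, which is unlikely. The monocultures will show when this natural decline occurs.

So we expect more P. tunicata biovolume with NCV12a1 than with the wild type. The gap may be modest on day 3 and should be clearer by days 7 to 12, as the wild type suppresses or displaces P. tunicata. With the variant, it should persist nearer its monoculture level, though probably below it.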